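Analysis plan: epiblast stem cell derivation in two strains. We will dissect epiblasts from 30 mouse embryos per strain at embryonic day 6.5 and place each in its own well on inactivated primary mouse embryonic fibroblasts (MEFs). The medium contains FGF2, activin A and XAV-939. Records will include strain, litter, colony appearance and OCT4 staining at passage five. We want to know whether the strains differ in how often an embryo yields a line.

Derivation counts arise from two things together: the embryo's capacity to grow and the culture's ability to keep it undifferentiated. An unsuitable feeder can therefore make good embryos look poor. This happens with stage X chicken blastoderm in FGF2 and WNT inhibitors, where most cells differentiate on primary MEFs and the STO fibroblast line is the better starting choice.

Our embryos are mouse. MEFs are an established support for mouse epiblast stem cells, so the chicken feeder preference gives us no reason to alter the protocol. We will use MEFs and the usual medium.

An embryo will count as a success if it yields flat, compact, OCT4-positive colonies at passage five. For each strain, efficiency will be successes divided by embryos seeded. Both strains will be cultured side by side on one feeder lot and scored blind. We will compare them by logistic regression with a random intercept for litter, since littermates are not independent, and report both efficiencies and the odds ratio with its 95% confidence interval.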